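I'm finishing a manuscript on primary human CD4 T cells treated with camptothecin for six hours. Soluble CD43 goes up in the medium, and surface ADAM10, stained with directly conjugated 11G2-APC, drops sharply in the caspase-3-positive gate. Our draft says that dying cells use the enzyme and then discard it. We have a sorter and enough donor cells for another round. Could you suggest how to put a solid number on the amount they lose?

Please hold that conclusion, because the enzyme may still be there. Near-absent 11G2 staining alongside rising shedding is what you could see if exposed phosphatidylserine drew the antibody's binding site, the disintegrin domain, close to the membrane. That explanation is probable but not settled, and real loss remains possible. More donors stained with the same clone won't distinguish them.

Spend your cells first on surface biotinylation. Sort membrane-intact annexin V-positive and annexin V-negative fractions, reserving some for caspase confirmation. Match the cell numbers, apply membrane-impermeant biotin on ice, and quench before lysing. Recover labeled protein with streptavidin and compare mature ADAM10 by denaturing immunoblot. Run an unbiotinylated sample too, and confirm that a cytosolic protein stays out of the captured material.

Next, obtain an antibody recognizing a different extracellular site. It could suffer the same obstruction, so require agreement with biotinylation and no specific staining of knockout cells. Use it and 11G2 in parallel on chilled, unfixed samples, with fixable viability dye and annexin V in calcium-containing buffer. Prepare one annexin-free tube to test interference. Afterward, fix and permeabilize for active caspase-3.

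Exclude dye-positive events and work out, for both antibodies:

R = (apoptotic signal − apoptotic background) / (live signal − live background).

If they decline similarly, you have support for surface loss, and 1 − R from the validated antibody estimates the fraction lost. If 11G2 gives a far lower value, masking is the better reading.

To test whether ADAM10 is cut off, add 10 µM marimastat or GM6001 40 minutes ahead of camptothecin and leave it in. Retained staining would suggest shedding. Follow prelabeled ADAM10 by microscopy as well, because even a direct conjugate applied afterward cannot rule out uptake. Finally, repeat the CD43 assay with and without GI254023X, which tests ADAM10 activity but says nothing about quantity.

If you must submit sooner, write "reduced 11G2 epitope accessibility" and state that surface abundance was not determined.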